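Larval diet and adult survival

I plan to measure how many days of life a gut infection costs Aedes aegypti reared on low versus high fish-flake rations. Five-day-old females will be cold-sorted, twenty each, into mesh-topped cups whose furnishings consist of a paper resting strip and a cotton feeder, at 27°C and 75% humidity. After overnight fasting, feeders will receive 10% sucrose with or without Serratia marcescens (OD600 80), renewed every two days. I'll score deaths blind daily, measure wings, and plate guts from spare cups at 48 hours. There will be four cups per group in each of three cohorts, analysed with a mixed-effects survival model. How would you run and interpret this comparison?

Larval ration changes both body size and stored reserves, so any unintended stress on the adults could masquerade as a difference in the cost of infection. Cold sorting and overnight fasting are brief and shared with the controls, so neither worries me much. Wing measurements will document size, and gut plating will show whether live bacteria are present.

The feeder is more troubling because it is the only source of both sugar and water. Delivering a treatment this way assumes that the solution remains equally nourishing and acceptable. Serratia marcescens ferments sucrose, and OD600 80 represents, very roughly, tens of billions of cells per millilitre. Over two days at 27°C, that suspension could consume much of the sugar, accumulate fermentation products and foul the cotton. Mosquitoes taste their meals and can reject them, and these females have nothing else to drink. Controls, meanwhile, receive clean sucrose throughout.

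Exposed females could therefore die partly from hunger or thirst, with small, poorly provisioned females dying first. That would produce a convincing interaction between diet and treatment without any difference in their response to infection. High humidity slows dehydration but supplies no energy, and renewal restores the same dense suspension. Positive gut plates would not establish the cause of death, while a heat-killed control would not reproduce the fermentation.

I would make two changes. First, limit exposure to one freshly prepared meal lasting a few hours, then maintain every group on clean sucrose. Second, add food dye to that meal in all groups and enrol only visibly fed females. I would then compare days lost against each ration's own controls, using your 48-hour plates to judge whether infection persisted. I am fairly sure that continuous exposure risks confounding infection with deprivation, though less sure how much mortality a single meal will cause.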